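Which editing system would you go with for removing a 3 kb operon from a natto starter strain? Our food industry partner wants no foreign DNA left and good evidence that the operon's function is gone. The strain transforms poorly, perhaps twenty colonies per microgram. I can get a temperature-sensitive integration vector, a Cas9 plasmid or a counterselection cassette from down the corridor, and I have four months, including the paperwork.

I'd use the temperature-sensitive vector to make an unmarked deletion. It needs only one good transformant, because both crossovers happen during later growth. Cas9 cutting could leave you with no colonies at your efficiency.

For a pMAD-type vector, allow about eight weeks:

- Join 800 to 1,000 bp flanks with no added bases, sparing neighbouring genes and promoters. Amplify them from your own strain, which may differ from 168.
- Transform several micrograms and select at 30°C on 1 µg/ml erythromycin plus 25 µg/ml lincomycin. For natural competence, use plasmid from recA-positive E. coli, since multimers work much better. Try electroporation if that fails.
- Integrate at 42°C with selection, and confirm two independent integrants by PCR.
- Passage three or four times at 25 to 30°C without antibiotic, then grow at 42°C to lose the plasmid.
- Patch about 200 colonies and test the sensitive ones with primers outside both arms. Expect half or more to be wild type.
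- Restreak the deletion clones and test with primers wholly inside the deleted region, since a clone with the right junction can have picked up a copy elsewhere. Keep those with no internal band, using the parent as a positive control.

To show that no foreign DNA remains, sequence the parent and two independent mutants, and search all reads against the whole vector. Check too that the mutants have no reads from the deleted region. Include long reads, since natto strains carry mobile insertion sequences.

For loss of function, assay the operon's product or activity in three independent cultures per strain, under conditions where the parent is clearly positive. Add a small soybean fermentation to check stringiness, aroma and the intended change. Freeze stocks at each stage, because passaging can cost you polyglutamate production.

If excisants are too rare by week six, add the counterselection cassette to the backbone, provided it needs no prior host mutation. If you keep recovering wild type, Cas9 with a repair template becomes worthwhile because it kills unedited cells.

That leaves a month for validation and a month for slippage. Start the paperwork now, and have the partner confirm the target market's rules, since even a clean deletion can count as genetically modified.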